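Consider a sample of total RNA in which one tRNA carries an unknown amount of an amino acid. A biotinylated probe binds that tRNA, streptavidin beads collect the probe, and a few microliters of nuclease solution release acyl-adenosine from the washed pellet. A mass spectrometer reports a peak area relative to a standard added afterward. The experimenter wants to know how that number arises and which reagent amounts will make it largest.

A molecule is detected only if it is both captured and released. After correction for liquid volume, signal is therefore proportional to T × C × R, where T is probe-bound charged tRNA, C is the fraction captured, and R is the fraction recovered as free product.

With P pmol of probe and m mg of beads binding K pmol/mg, C is ideally the smaller of 1 and mK/P. It stops growing at m = P/K.

Thinking only about capture makes further beads seem harmless. However, R can fall as beads crowd a small digest, possibly through poorer digestion, adsorption, or trapping. With C flat, signal follows R downward, and doubling an adequate mass can cut it two- to threefold. A standard added later cannot reveal this loss.

The mass should thus sit just past saturation, at m ≈ 1.25P/K. Further gains should come from T, by supplying more RNA, although the response need not be proportional.

The margin is provisional and R is poorly characterized. Measure triplicates at m/2, m, and 2m from one preparation, and retain the least mass that approaches the maximum.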